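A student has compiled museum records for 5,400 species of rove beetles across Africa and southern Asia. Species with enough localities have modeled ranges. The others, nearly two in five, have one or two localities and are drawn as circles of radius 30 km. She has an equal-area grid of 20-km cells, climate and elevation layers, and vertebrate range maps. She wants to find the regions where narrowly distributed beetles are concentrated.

**Question 1. How should she weight each species, and why?**

She should keep them all and use w = 1/(A + c), where A is range area and c starts at 60,000 km².

A lone record usually understates a range. Under the customary 1/A, one circle of 2,827 km² counts 35 times as much per cell as a range of 100,000 km², so places that collectors visited become hotspots. Adding the constant lowers that ratio to 2.5, while the circle still counts 17 times as much as a range of a million km².

The constant is about twenty circles in area because it must reach the range sizes these beetles might really have. A minimum area of two circles would leave the first ratio at 18.

**Question 2. How does she settle on a final map?**

She sums the weights in each cell and marks centers, say the highest-scoring 10% of land. She does this for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Wide spacing matters because several small constants can all produce the same artifacts.

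She takes the smallest value at which circle-sized specks largely fade and small, well-documented centers remain, and reports which centers depend on that choice. Going too high approaches a plain species count. This inspection is necessary because 60,000 km² was chosen by eye, without validation against true ranges. Poor dispersers or a regional map may need less.

**Question 3. Does this remove all collecting bias?**

No. She should compare the result with smoothed record density. To estimate the remaining effect, she fits a random forest predicting log rarity from record density, climate, elevation, biogeographic realm and vertebrate rarity, tuned by spatial cross-validation. She then predicts with density at its maximum everywhere. Centers that drop out deserve caution, and newly predicted ones are places to survey.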